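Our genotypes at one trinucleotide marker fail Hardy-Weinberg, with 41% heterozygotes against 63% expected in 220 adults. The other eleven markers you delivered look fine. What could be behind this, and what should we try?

My best bet is a null allele, usually a variant under a primer that makes heterozygotes look homozygous. With eleven markers behaving, inbreeding or population structure is unlikely. Your deficit would imply a null frequency of roughly 13 to 21%, depending on the estimator.

In order of likelihood, I would check these:

1. For a null allele, look for samples that fail only at this marker, since you would expect about four to ten null homozygotes. Redesign both primers outside the current sites, avoiding known variants.
2. Long alleles may be dropping out. Look for faint, larger peaks in apparent homozygotes, and rerun in singleplex with more template and longer extension. Add 1 M betaine or 5% DMSO if the repeat is GC-rich.
3. Alleles one repeat apart may be scored as stutter. If adjacent-allele heterozygotes are scarce, adjust the filter and rescore.
4. The marker may be X-linked, in which case males will all appear homozygous and you should test females alone.

Split the genotypes by sex and inspect the traces first, as both are free. Then retype about 24 apparent homozygotes and a few known heterozygotes with the annealing temperature lowered by 4 to 5 °C. New second alleles point to a primer mismatch and justify retyping everyone with new primers.

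If the marker cannot be rescued, report analyses with and without it, using FreeNA to correct FST.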